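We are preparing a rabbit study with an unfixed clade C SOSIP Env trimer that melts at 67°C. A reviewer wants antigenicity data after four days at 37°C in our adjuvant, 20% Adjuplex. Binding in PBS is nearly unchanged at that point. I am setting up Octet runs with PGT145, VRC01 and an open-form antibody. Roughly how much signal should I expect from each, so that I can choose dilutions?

Expect background from all three on day four. This carbomer-lecithin adjuvant can wipe out detectable binding within three days, and neither PBS stability nor that melting point assures protection. Apex and CD4-binding-site signals fall together, without any necessary rise in open-form binding. In saponin complexes, you would expect about half to remain after a week. Few trimers have been examined, so pilot yours.

Add samples at 0, 2, 6, 12, 24, 48 and 72 hours, using the lowest practical dilution for late ones. Calculate 100 × response at time t / untreated starting response separately for PGT145 and VRC01, within the linear range. Report open-form binding directly and run native gels.

If you need longer survival, switch adjuvant or fix 0.5 mg/mL trimer with 5 mM glutaraldehyde for five minutes at room temperature. Quench with 50 mM glycine, pH 7.5, remove open forms by antibody affinity and repurify by size exclusion. Titrate the fixative, since apex binding can suffer, then retest fixed and unfixed protein together. Fast decay alone does not prove that the rabbits will respond poorly.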